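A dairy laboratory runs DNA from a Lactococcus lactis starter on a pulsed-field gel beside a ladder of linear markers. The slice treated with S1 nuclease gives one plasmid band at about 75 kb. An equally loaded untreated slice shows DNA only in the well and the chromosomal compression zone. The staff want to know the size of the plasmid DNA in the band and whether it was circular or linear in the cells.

Start from how each lane forms. At a given size, the untreated band contains linear molecules, L, plus any circles that migrate there, M. S1 adds circles previously retained in the well, R. The bands therefore contain L + M and L + M + R.

When both bands are visible, R can be masked, and detecting it takes replicon-specific probes on a blot including the wells. Here the untreated band is absent, so L + M is effectively zero, leaving R. The ordinary reading holds: size the band against the ladder and report circular plasmid DNA of about 75 kb.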